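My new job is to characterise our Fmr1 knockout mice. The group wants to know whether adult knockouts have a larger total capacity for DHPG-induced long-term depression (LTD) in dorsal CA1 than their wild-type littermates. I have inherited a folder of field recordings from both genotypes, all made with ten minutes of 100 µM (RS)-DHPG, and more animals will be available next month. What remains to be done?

The folder cannot settle this. In adult rat dorsal CA1, half-maximal LTD needs around 120 µM and the full effect about 1 mM. If mice are similar, two genotypes with identical capacity could look different at 100 µM just because one responds to less drug. The rat evidence is slim and may not transfer, so I must find the mouse plateau myself.

Each new slice gets one ten-minute treatment, chosen from vehicle and 0.01, 0.03, 0.1, 0.3, 1 and 3 mM, in fresh, pH-checked saline. My readout will be the percentage fall in the gradient of EPSP slope against fibre volley amplitude after 40 minutes of washing.

For each genotype I'll fit LTD = maximum × C^h / (EC50^h + C^h), with C the concentration and h free. Separate extra sum-of-squares F tests will address the maximum and the EC50. I can speak of capacity only if the top two concentrations match and the plateau is tightly estimated. At those concentrations I'll also check volley stability and whether blocking both mGlu1 and mGlu5 prevents LTD.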